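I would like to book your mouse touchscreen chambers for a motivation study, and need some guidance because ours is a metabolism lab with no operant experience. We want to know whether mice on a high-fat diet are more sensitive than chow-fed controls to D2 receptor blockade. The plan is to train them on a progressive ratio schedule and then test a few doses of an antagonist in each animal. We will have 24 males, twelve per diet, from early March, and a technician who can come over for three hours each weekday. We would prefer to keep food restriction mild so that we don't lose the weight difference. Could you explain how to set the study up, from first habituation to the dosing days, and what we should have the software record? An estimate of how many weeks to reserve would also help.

I'd reserve ten weeks, from early March to mid-May: one for habituation, two or three for training, two for a stable baseline, two or three for dosing and the rest spare. Three runs of 45 minutes will just fit your technician's slot, so request eight chambers and confirm availability. With fewer, run successive cohorts balanced for diet. Establish the diets beforehand, usually for 8 to 12 weeks.

Hold both groups at about 90 to 95% of their own free-feeding weight, weighing daily and feeding after testing. Handle the mice and offer strawberry milkshake in the home cage for three days, then give two 20-minute chamber sessions with free rewards. Train them to touch one lit square for 20 µl, moving through one, two, three and five touches per reward as they reach about 30 rewards per session. High-fat mice often train more slowly, and if they stall, remove food from both groups four hours before testing.

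Next, raise the requirement by four after each reward (1, 5, 9 and so on), ending at 45 minutes or after five minutes of inactivity. Breakpoint is the last ratio completed. Start dosing once it varies by less than about 20% over three sessions, keeping total training similar between diets.

I'd use saline and raclopride at 0.03, 0.1 and 0.3 mg/kg intraperitoneally, 15 to 20 minutes before testing. Check that your animal protocol covers this, and give two practice saline injections. Dose blind in Latin square order on Tuesdays and Fridays, with ordinary sessions between. Obese mice receive more total drug, so collect plasma or brain after a final dose to compare exposure.

Record breakpoint, target and blank touches, post-reward pauses, collection latencies, beam breaks and why each session ended, all timestamped, to help separate motivation from motor slowing. Spontaneous activity can fall at a dose that spares breakpoint and latencies, possibly because practised actions resist blockade, so check it before calling a dose inactive in either group. Analyse front, rear and magazine beam breaks separately and per minute, since session lengths vary. A fall only near the screen suggests less task engagement, while a fall everywhere, quite possible at your top dose, suggests motor suppression.

For breakpoint and beam rates, test the diet by dose interaction on both raw scores and percentage of vehicle, because baselines will probably differ.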